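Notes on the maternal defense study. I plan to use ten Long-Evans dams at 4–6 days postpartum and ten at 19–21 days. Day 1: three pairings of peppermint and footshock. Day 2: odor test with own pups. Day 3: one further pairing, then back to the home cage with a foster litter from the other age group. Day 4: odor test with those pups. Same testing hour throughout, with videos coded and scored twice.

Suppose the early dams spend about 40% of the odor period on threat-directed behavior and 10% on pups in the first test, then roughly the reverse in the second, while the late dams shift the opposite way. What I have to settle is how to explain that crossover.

The crossover becomes simpler when arranged by the pups present. Both groups of dams favor threat-directed behavior with young pups and pup-directed behavior with older ones. Postpartum stage alone predicts that each group keeps its pattern, and two days is too little to exchange their stages.

The second test also differs in bringing an extra shock pairing and previous test experience. These effects need not cancel exactly, since early and late dams could learn differently. However, stronger fear or habituation should mostly move both groups the same way. Explaining the result would require opposite shifts of about 30 percentage points, each happening to land on the other group's original profile. That is unlikely.

Fostering deserves more thought because the exchange is asymmetric. An early dam receives large, demanding pups, while a late dam receives neonates that her milk supply and routine no longer match. Disturbed care could therefore differ between groups. Yet lactating rats generally accept foster pups readily, and these have about a day to settle. Rejection could reduce the late dams' attention to pups, but would not readily explain their increased threat-directed behavior together with the early dams' increased attention. Moreover, each foster response reproduces what natural mothers did with pups of that age. Normal nursing and nesting before the test would support this, and same-age foster swaps would isolate any remaining effect of unfamiliarity.

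The best explanation is that dams adjust their defense to the age of the pups currently with them, largely regardless of postpartum stage or whose litter it is. Plausibly, helpless pups favor confronting the threat, while mobile pups can be gathered close. The design does not identify which pup cue matters, including older pups' own approaches, or whether it acts immediately or over the day of cohabitation.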